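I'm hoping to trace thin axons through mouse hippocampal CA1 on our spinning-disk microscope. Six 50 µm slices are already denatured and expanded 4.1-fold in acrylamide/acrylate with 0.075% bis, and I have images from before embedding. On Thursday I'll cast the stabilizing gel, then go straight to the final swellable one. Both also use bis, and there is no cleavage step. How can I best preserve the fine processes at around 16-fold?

Make room for two quenches, one before the stabilizing gel and one after it. Otherwise, vinyl groups on incompletely reacted bis can stitch successive networks together, which may make swelling smaller or uneven.

Each time, consume those groups using 0.2% ammonium persulfate and 0.2% TEMED in monomer-free water, shaking gently at 37 °C for 2.5 hours. Remove the initiator with two half-hour water washes, first at 37 °C, then at room temperature.

How much this helps remains unsettled, so leave a neighboring slice unquenched and compare axon continuity and label brightness.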